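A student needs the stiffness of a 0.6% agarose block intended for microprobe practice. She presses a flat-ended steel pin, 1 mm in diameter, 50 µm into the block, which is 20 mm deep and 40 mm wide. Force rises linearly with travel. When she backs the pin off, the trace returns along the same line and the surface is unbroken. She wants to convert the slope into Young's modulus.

Start from what can resist a probe: elastic deformation, fracture and friction along the buried shaft. The last two enter once the surface is punctured. A sharp, thin tip then tends to cut straight at nearly steady force, whereas a blunt one can form cones and compress the gel, giving a slope tens of times greater. Friction can also multiply the load. Laboratories report differing behavior, so slopes after puncture need their own crack images and withdrawal checks.

Here the surface stays intact and unloading retraces loading. There is no crack and no buried shaft, so only elasticity remains and the standard flat-punch calculation applies.

A punch of radius a, displaced by d, creates strain of order d/a. Stress is therefore of order Ed/a, and it acts over an area of order a². Force thus scales as Ead. For a large elastic block, the full result is:

F = 2aEd/(1 − ν²).

Fit the slope S and take Poisson's ratio ν as about 0.5 for brief loading. Then E = 3S/(8a). With S in mN/mm and a = 0.5 mm, E comes out in kPa.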